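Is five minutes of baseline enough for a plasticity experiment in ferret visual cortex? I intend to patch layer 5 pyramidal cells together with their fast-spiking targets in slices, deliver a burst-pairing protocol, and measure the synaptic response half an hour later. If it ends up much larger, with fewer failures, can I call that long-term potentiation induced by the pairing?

You need pairs without burst pairing first. Patched layer 5A pyramidal cells in rat somatosensory slices increase their release onto fast-spiking interneurons with test pulses alone, nearly doubling responses in 20–30 minutes. That isn't established for ferrets, but it would imitate your potentiation.

Give about five pairs only test pulses for 50 minutes from presynaptic break-in, and plot their amplitudes. If the plots are flat, keep your short baseline. If they climb, note initial properties early, induce after the plateau, and compare against test-pulse controls at identical recording times.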